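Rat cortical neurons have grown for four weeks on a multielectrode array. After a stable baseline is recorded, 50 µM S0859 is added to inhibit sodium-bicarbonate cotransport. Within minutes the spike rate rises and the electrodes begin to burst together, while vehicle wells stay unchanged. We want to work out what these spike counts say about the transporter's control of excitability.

Spiking reflects excitation opposed by the inhibitory current I = g(V − E_GABA). Transport can move E_GABA, but 50 µM S0859 can also abolish the GABA-A conductance g within minutes, sparing glutamatergic currents. Either route could raise firing, so spike counts cannot separate them.

Therefore measure g yourself, especially as evidence for this block is limited. Patch sister cultures in tetrodotoxin, with defined chloride and strongly buffered pH, and fit isoguvacine responses across voltages. Compare 1 − g_drug/g_baseline with vehicle rundown. Credit the transporter only if a manipulation that preserves g, such as a verified knockdown, reproduces the bursting.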